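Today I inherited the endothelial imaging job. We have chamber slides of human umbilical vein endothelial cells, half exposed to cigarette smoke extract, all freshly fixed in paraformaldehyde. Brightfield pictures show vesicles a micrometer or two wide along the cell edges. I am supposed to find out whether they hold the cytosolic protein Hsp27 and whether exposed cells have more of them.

My target is inside the vesicles, so I have to open their membranes without knocking them loose. I would normally reach for 0.1% Triton X-100, but fixed macrophages can shed similar vesicles in a mere 0.004% Triton with 0.01% SDS. I could end up with beautiful cells and nothing to count.

I will begin at 0.0015% SDS plus 0.0006% Triton in PBS, allowing 8 minutes at room temperature and then one gentle rinse. Nothing I add afterward will contain detergent.

I cannot assume that a lightly tested macrophage recipe transfers to endothelium. Spare chambers will tell me whether vesicles stay on and whether their interiors are brighter than with an isotype antibody or without detergent.

I also need a baseline before touching anything, since I might still lose half. Dividing brightfield vesicles per cell after staining by today's value will give me retention. I want that separately for exposed and control cells, because a difference in fragility could look like a difference in secretion. Either way, I will label the stained counts as lower bounds.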